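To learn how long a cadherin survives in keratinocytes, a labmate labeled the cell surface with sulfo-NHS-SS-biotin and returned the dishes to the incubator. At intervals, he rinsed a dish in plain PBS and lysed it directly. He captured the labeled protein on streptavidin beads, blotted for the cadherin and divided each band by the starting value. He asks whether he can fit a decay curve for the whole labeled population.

He can fit it as planned. Leftover surface biotin misleads when cells are stripped and the remaining signal is called internalized. Such experiments need a never-warmed, stripped control for subtraction, and sometimes a free streptavidin block washed out before lysis. Results there vary by lab and need checking firsthand.

He never stripped, though, and wants all surviving labeled cadherin, inside or outside. Blocking would hide part of it. He should confirm that the bands are unsaturated, fit the fraction remaining against time, and report the labeled pool's apparent half-life.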